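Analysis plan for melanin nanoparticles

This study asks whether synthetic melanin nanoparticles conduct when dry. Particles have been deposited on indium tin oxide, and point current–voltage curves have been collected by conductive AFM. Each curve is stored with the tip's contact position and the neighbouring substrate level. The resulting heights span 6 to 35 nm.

Even insulating particles can show a slope at heights up to approximately 20 nm, owing to tip–substrate leakage. Because laboratories disagree and some see far shorter ranges, we will determine our threshold directly. Vaterite and gold references spanning the sample heights will share its substrate, drying, tip type and settings. We will plot zero-bias dI/dV against contact height and locate where vaterite reaches the noise floor while gold remains high. Only melanin points above this threshold will be interpreted. Current below it will be reported as indistinguishable from leakage.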